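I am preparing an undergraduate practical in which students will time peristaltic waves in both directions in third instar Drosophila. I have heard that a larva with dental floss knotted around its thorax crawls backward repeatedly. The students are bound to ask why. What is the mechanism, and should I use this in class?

Best answer: The effect is real, but its cause is unsettled. The floss may provoke retreat, or it may interfere with feedback that favours going forward. Either way you get runs, said to last 3–10 waves, whereas students watching free larvae will hardly see any reversal.

Tie one filament so that it dents the thorax without cutting. Rehearse on about ten larvae from your class stock, looking for three or more successive backward waves and normal movement after release. If they oblige, use tied larvae and label the exercise "induced backward crawling".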